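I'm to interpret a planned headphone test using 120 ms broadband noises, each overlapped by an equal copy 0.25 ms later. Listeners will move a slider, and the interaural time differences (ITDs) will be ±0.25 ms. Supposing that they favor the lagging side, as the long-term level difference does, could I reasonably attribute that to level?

A level summary can mislead when interference makes its sign alternate across frequency. With such noises the lead then wins, even against a strong lagward difference at 500–750 Hz, plausibly because listeners emphasize ITDs during rising within-band envelopes.

That requires bands that disagree. My delay equals the ITD magnitude, so the copies coincide at the lag-side ear, giving a gain of 2 everywhere. At the other ear they arrive 0.5 ms apart, and the gain ranges from 0 to 2. No frequency favors the lead in level.

These are the conditions in which level differences agree and pull the image toward the lag. I'll accept the ordinary level explanation and analyze the slider settings as planned.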